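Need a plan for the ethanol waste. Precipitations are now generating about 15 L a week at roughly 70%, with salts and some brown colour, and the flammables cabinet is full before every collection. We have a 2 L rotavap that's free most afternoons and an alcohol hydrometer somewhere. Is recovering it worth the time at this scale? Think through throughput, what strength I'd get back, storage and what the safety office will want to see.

Recovering all of it on this rotavap probably isn't worth my time. I'd first cut the volume and ask for more frequent collections. Concentrating extracts threefold before precipitation would reduce 15 L a week to about 5 L, provided they don't get too viscous.

A 2 L flask takes about 1 L per charge. At roughly an hour each, including changeovers, that's 15 hours a week, or four afternoons. I'd settle and decant the waste, then start with a 50 °C bath and coolant near 5 °C, easing down to about 150 mbar. A bump trap is essential because residual polysaccharide foams, and I'd stop before the salts cake.

I can expect around 11 L at 80 to 85%, with the salts and colour left behind. I'll check the distillate with the hydrometer, corrected to 20 °C, since dissolved salts distort readings on the waste. The catch is that reaching 70% takes about 4.7 volumes of 85% ethanol, against 2.7 volumes of 96%, so reusing it for precipitation increases the volume I handle by half. It's better used for seaweed pre-extraction and early pellet washes.

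Recovered ethanol still needs cabinet space, so it only helps if it replaces fresh stock. It goes in closed, solvent-rated containers labelled with strength and date. The residue remains chemical waste unless cleared for the drain.

The safety office will want a risk assessment and procedure covering weekly volumes, maximum storage, extraction of the pump exhaust, ignition sources, implosion protection, cooling failure, spills and attended operation. I'll confirm that the waste contains no other solvents or oxidisers, and ask whether waste rules or our duty-free alcohol authorisation restrict redistillation.

With their approval, I'll time a 2 L trial and weigh the saving in purchase and disposal costs against the hours. If volumes stay at 15 L, a purpose-built recycler with a fractionating column, giving 90 to 95%, is the better route.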